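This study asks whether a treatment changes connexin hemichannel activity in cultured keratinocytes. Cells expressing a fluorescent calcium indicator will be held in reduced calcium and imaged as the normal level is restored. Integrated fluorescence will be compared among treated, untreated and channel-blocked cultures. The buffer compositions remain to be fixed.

The natural choice is minimal starting calcium, to maximize channel opening. However, the integral comes mainly from a slow wave following the brief initial spike, and preincubation at 20 µM can eliminate this wave and much of the assay's sensitivity. Deprivation may disable an intracellular amplifier, although that is untested and the cutoff is uncertain. We will therefore equilibrate for 15 minutes at 60 µM and at neighboring concentrations, restore 2 mM, and adopt the condition that retains both phases and best distinguishes blocked from untreated cultures.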